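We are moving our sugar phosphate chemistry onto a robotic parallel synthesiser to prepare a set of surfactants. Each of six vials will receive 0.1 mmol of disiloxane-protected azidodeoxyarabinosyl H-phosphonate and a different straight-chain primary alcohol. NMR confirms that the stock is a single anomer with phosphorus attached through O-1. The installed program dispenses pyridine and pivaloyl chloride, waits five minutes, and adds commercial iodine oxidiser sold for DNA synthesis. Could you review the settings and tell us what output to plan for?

An activated phosphorus group on the anomeric carbon of a reactive sugar is a good leaving group, whether a person or a robot adds the reagents. Bulk pyridine can take its place, making an N-glycosyl pyridinium salt a major by-product in every vial. Your program supplies pyridine as solvent, and DNA oxidiser usually contains it too. Replace both supplies using 2,6-lutidine, whose flanking methyl groups obstruct attack at carbon.

1. Flush pyridine from the lines and wash reservoirs, then prime with dry lutidine.
2. Load sugar salt that has been co-evaporated with toluene and vacuum-dried overnight.
3. Dispense 2 mL of lutidine and 0.45 mmol of alcohol per vial, and mix for ten minutes.
4. Deliver 0.45 mmol of pivaloyl chloride slowly at room temperature.
5. Change the five-minute wait to a hold of about 22 hours. Draw samples for ³¹P NMR and release each vial when its coupling is complete, since an overlong hold opens the disiloxane.
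6. Bring the block to 0 °C, dispense 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water, and mix for one hour.
7. Add thiosulfate in triethylammonium bicarbonate buffer, followed by chloroform for extraction.
8. Pass each extract through silica, more than once if needed, with 0–10% methanol in chloroform containing 1% triethylamine. Wash the products with the buffer to obtain their triethylammonium salts.

Accept a product when it shows a phosphorus resonance around −2 ppm in CDCl₃ and its anomeric proton has a 6–7.5 Hz coupling to phosphorus. Plan on about 40%, or 0.04 mmol per vial.

Experience with this chemistry is limited. The size of lutidine's advantage is unknown, as is whether a brief, cold run in pyridine would avoid displacement. Verify the revised program on one vial before filling the block.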